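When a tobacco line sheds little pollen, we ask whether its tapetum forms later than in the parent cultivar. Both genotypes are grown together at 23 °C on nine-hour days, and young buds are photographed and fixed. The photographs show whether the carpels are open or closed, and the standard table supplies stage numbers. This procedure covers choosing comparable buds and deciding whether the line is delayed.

1. Give every sectioned bud three independent scores, for inner tapetum, outer tapetum and carpel fusion. Open carpels persist for around two days after the inner tapetum arises, so two normal buds with the same carpel label can have different anthers. Matching on that label can create or conceal a delay.
2. Count tips as fused only when their epidermises are no longer distinct, because contact can resemble fusion in photographs.
3. Take pistil lengths from sections when they are under 3 mm. Length distinguishes buds within the long open phase.
4. Sample from before carpel arching through fusion, so that the series brackets the appearance of both layers.
5. Graph each score against length for each genotype. Include buds that match two table stages, since removing them hides the overlap.
6. Compare the lengths at which each layer appears. A shift indicates a delay relative to the pistil, so establish bud ages if pistil growth also differs.
7. Use the parent grown alongside as your baseline, because the expected timing has narrow support and may vary with cultivar and lighting.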